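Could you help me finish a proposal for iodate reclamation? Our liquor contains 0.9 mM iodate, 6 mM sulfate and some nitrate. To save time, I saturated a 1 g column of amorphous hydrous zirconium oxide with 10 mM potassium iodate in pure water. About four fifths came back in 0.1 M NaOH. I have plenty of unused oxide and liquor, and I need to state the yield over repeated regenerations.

A quick forecast of 80% would probably undersell your process. The missing fifth reflects concentrated loading without competitors. From a liquor like yours, expect the oxide to bind only about a tenth to two fifths as much, but to give nearly all of it back. Carrying over the loss per gram would mislead even more, since it could swallow the whole predicted loading. Nothing about resistance to stripping shows that iodate claims those sites first when sulfate is around.

The most important part of my plan is therefore to start again with unused oxide and the liquor itself, at its normal pH. Do not add iodate to speed things up, and do not use a nitrate-only substitute, which would compete too feebly.

Weigh the packing and assay successive effluent fractions. Iodate may climb above the feed level as sulfate displaces it, so continue until it settles back. Compute uptake per gram as q = Σ(C₀ − C)ΔV/m, from feed concentration C₀, fraction concentration C, fraction volume ΔV and mass m. Dropping the negative terms would inflate uptake and create an apparent loss.

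Give the bed a short rinse and strip with 0.1 M NaOH until further release is negligible. Divide the moles collected by qm. Check any deficit with an iodine analysis of the solid, using a duplicate bed if necessary.

Next, rinse and pump 0.1 M HCl through until the pH is the same at both ends. This reprotonates the exchange sites. Run several full cycles, and quote the first apart from the rest, because new packing may give a lower yield.

In the proposal, describe sulfate blocking of irreversible sites only as a possible explanation. You could test it by loading at 0.9 and 10 mM iodate, with and without sulfate, under one stripping procedure. Trace-level feeds, sulfate-free batches and long contact times would each need their own recovery measurement.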